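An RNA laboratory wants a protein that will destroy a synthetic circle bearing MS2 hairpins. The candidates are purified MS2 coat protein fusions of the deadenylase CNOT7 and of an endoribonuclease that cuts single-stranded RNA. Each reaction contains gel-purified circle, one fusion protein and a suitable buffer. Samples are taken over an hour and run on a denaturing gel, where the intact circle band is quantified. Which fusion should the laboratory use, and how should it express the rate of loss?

Inside cells, tethered CNOT7 can silence a circle despite the missing tail, possibly by recruiting other machinery, so substrate preference misleads there. These tubes contain only purified components, and band loss must come from the fusion's own chemistry. CNOT7 needs a free 3′ end, so choose the endoribonuclease as usual.

One cut removes a molecule from the circle band. With enzyme in excess and a constant cutting rate k, intact circle follows dC/dt = −kC. Therefore ln(C/C₀) = −kt. Fit that line to the band intensities, and report the half-life as ln(2)/k.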